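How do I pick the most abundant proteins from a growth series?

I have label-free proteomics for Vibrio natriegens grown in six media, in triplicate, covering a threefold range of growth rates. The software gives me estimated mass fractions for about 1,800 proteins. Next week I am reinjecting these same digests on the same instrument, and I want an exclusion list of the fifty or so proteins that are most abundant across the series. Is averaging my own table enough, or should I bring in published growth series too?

Averaging your own table is enough.

Outside datasets matter when you estimate how each gene's expression changes with growth and want that slope to hold for the species. Such slopes are sensitive to one study's noise and media, often to the point of changing sign, so they call for separate fits in many datasets and a precision-weighted average.

The deciding detail here is that you are reinjecting the same digests. You need to know what is plentiful in those tubes, and you have measured that directly. You are estimating no slope and generalizing to no other culture. Any quirk of your media or preparation will still be there next week, so the list ought to reflect it.

Go ahead as follows.

1. Remove decoy matches, and put contaminants such as trypsin and keratin on a separate list.

2. Divide each mass fraction by the protein's molecular weight and rescale each sample to sum to one. Copy fractions are a better guide to the molar amounts of peptides.

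3. Average the triplicates within each medium, then average the six medium means. If a protein is missing from all replicates of a medium, counting it as zero there is fine for this purpose.

4. Sort by that mean and take the top fifty. Scan the values for each medium, since a protein that dominates just one may be better placed on a list for those samples only.

5. Export the observed peptides of the selected proteins, with their mass-to-charge ratios, charges and retention times. Use a narrow mass tolerance and time windows wide enough for your usual drift.

6. Run one digest first and confirm that the listed precursors are being skipped before you queue the rest.

Proteins near fiftieth place may trade ranks between replicates, but they are similarly abundant, so it matters little which of them you exclude.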